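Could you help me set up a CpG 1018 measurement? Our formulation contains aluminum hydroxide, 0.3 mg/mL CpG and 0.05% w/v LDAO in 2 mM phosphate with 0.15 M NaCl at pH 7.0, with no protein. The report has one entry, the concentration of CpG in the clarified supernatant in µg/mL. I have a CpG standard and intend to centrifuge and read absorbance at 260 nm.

Go ahead with centrifugation and a direct reading against your standard.

1. Prepare a standard curve from known CpG concentrations in detergent-free buffer.
2. Clarify replicate samples using your specified centrifugation.
3. Withdraw each supernatant without disturbing the pellet, and dilute it into the linear range.
4. Read standards and samples at 260 nm, each against its matching blank.
5. Convert absorbance to concentration and multiply by the dilution factor.

LDAO becomes a problem when someone counts the missing CpG as adsorbed. At 0.05%, it removes CpG 1018 from solution even without aluminum, and at pH 7.0 it does so with no visible precipitate. Reports of this differ from lab to lab, so a binding claim would call for checking aluminum-free recovery with and without LDAO in your buffer, as well as minimizing the detergent.

Your report, however, asks only for the absolute concentration remaining in the liquid. That value is correct whether the rest adsorbed or precipitated. Enter the replicate mean in µg/mL as the supernatant CpG concentration.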